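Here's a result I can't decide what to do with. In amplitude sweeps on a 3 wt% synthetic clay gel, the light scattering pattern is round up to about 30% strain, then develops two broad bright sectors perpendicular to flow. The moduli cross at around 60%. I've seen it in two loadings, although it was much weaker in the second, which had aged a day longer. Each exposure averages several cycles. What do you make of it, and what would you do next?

My best bet is real structural rearrangement ahead of bulk yielding. Scattering perpendicular to flow suggests domains elongated along flow, on scales much larger than single platelets. Onset before the crossover is reasonable, and an older, stiffer gel may rearrange less or slip more. Two loadings can't separate ageing from loading differences, though.

I'd do the following, in order:

- Subtract each loading's resting pattern and plot anisotropy alongside both moduli. An onset near the fall in G′ or rise in G″ would support early yielding.
- Run three loadings at each age, with identical preshear, a fixed rest of about 30 minutes and a solvent trap.
- Hold at 20, 40 and 80% strain and take about 20 short exposures per cycle. Anisotropy peaking at maximum strain suggests elastic distortion, while a peak at maximum rate suggests flow alignment. A steady signal suggests accumulated structure. If the camera is slow, try 0.1 Hz, rechecking the onset there.
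- Repeat at a second gap, since a shifted onset suggests slip. Serrated plates spoil the optics, so roughen the glass only outside the beam's track.

Keep recording after stopping, and inspect the sample if the sectors persist, because cracks or trapped, elongated bubbles can mimic alignment. If the short exposures reveal narrow streaks, check sample-free images at several plate angles, since marks on the glass can cause those. With parallel plates, calculate strain at the beam's radius before quoting 30%.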